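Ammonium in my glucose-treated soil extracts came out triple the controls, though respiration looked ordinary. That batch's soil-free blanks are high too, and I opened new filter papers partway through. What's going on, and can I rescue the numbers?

The new filter papers are the likeliest source of the ammonium. Paper can carry enough to swamp a soil extract, and high soil-free blanks point to contamination. Glucose also usually lowers ammonium as microbes take up nitrogen. If you filtered the controls first and the glucose samples after changing boxes, that would produce an apparent treatment effect.

To check, run your usual volume of extractant through four or five papers from each box, and analyse these alongside unfiltered extractant and fresh deionised water. If only the new papers give high readings, you have your answer. If unfiltered extractant is high too, suspect the salt, water or containers, and remake it in acid-washed glassware. If everything is high, make fresh assay reagents and look for ammonia sources nearby, such as cleaning products. Prepare the standards in the same extractant as the samples.

You can rescue the numbers if you know which samples went through which papers and the contamination is consistent. Subtract the matching blank concentration from each extract before converting to a soil basis, and carry the blank variation into your uncertainty. Papers tested now can stand in for missing blanks if you use the same box and volume, but report that correction as approximate. Don't apply one average blank across the batch. If the blanks vary by as much as the treatment difference, or make up most of the signal, the ammonium results aren't usable. The respiration data are unaffected by the filters.

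Refiltering won't remove ammonium already in the extracts. Your best fallback is any retained unfiltered extract or soil frozen at harvest. Soil left warm or refrigerated for days will have changed, so in that case repeat the incubation.

Next time, centrifuge or prerinse the papers with two or three portions of extractant, randomise the filtering order, and include at least three blanks per box. If the glucose samples are still high once the blanks are clean, test the glucose stock itself for ammonium.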